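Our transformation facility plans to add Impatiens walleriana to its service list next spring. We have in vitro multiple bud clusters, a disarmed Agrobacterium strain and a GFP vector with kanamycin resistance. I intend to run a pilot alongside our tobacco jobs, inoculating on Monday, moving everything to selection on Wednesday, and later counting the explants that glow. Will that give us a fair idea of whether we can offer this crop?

Best answer: No, because that Wednesday transfer could make you reject a crop you can transform. These clusters show no GFP after one or two days with Agrobacterium, yet roughly 30% express it after six or seven. That figure describes fluorescent explants, so don't quote it to customers as a yield of confirmed plants.

Give the impatiens its own calendar. Lay the inoculated clusters on barely damp filter paper without agar, keep them dark at 24°C, and check for drying and bacterial overgrowth. Start selection after six days, and judge the service on that pilot.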